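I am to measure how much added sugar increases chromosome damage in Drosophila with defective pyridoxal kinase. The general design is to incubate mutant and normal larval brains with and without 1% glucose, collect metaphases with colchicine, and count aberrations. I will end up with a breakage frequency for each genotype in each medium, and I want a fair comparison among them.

Giving every dish the same colchicine does not guarantee the same arrest. In mutant brains exposed to glucose, around two fifths of dividing cells still have spindles after standard treatment, whereas both genotypes lose them without the sugar. This is established for the dPdxk¹ allele. For another allele, or for wild type in glucose, I have to find out, so I will check all groups.

1. I incubate the brains at 25°C for four hours in 2 mL of 0.7% NaCl plus 10% fetal bovine serum, with or without glucose. For the final 90 minutes they get 10 µM colchicine, and then they are fixed.

2. I note any anaphases and immunostain a matching set of brains for tubulin. The share of mitotic cells with a spindle is my direct measure of resistance.

3. If spindles survive, I supply 1.7 mM tyrosine (0.31 mg/mL) to all groups from beginning to end. That removes roughly half of the resistance. Raising the colchicine dose or extending the exposure is not something I can depend on.

4. I count breaks in brains with and without tyrosine. No change in breakage is detectable in glucose-treated mutants, but limited evidence leaves room for a modest one. Spindles alone are no reason to throw out the counts made without tyrosine, and it is not known to make counts more accurate.

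5. I confine pyridoxal phosphate to rescue controls. At 1 mM it helps the arrest about as much as tyrosine does, but it strongly suppresses sugar-induced breakage. In the main groups it would hide the effect I am supposed to measure.

The cause might be more stable microtubules, or less colchicine inside the cells, but nobody knows, and my choice does not depend on it. If staining shows no spindles, I leave the protocol alone. If it shows some, I use tyrosine and verify that breakage stays similar.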